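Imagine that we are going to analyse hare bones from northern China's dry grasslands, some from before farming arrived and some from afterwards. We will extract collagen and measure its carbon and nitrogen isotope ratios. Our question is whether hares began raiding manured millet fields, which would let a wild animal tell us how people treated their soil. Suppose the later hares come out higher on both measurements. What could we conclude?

You will be tempted to let carbon say millet and nitrogen say manure. But one mouthful of weeds can say both. In these grasslands, the leaves of wild C4 annuals carry δ15N values some 2‰ above those of biennial and perennial C3 herbs.

Don't simply borrow that number, because laboratories get different answers, occasionally with the opposite sign. Compare likely hare foods growing together at several unmanured places nearby. Weight the species by their nitrogen contribution, and take C4 minus C3.

Then estimate each group's C4 fraction from δ13C. Convert it to a nitrogen share by dividing the nitrogen supplied by C4 food by that supplied by all food. Multiply the change in share by your offset, keeping its sign.

Say your offset were 2‰ and the share climbed from 0.1 to 0.6. For comparable hares on the same baseline, weeds would predict a rise of 1‰. Subtract that, with its uncertainty. An observed rise near 1‰ would give you no grounds to claim manuring. A rise clearly beyond it would put manuring on your list of explanations.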